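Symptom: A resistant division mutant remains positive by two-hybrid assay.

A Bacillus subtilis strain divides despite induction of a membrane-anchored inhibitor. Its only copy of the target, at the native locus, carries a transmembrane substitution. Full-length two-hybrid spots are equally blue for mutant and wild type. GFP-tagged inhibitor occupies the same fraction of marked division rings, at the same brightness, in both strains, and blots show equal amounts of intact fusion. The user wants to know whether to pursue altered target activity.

Go ahead and investigate activation or tolerance of bound inhibitor. Unchanged two-hybrid colour misleads when a substitution prevents recruitment in native cells while the overexpressed, full-length pair still gives a signal. Here the intact inhibitor reaches the rings normally, with no wild-type target present to bring it there. Recruitment is retained, so the ordinary reading of the blue spots stands and there is no reason to build truncated probes.

Grow mutant and parent without inhibitor, in the same medium and to the same point in exponential phase. Stain the membranes so that cells within chains can be distinguished, and compare length distributions across independent cultures. Record growth rates too, because slower growth can itself shorten cells.

Shorter cells at a similar growth rate favour an activated target. You can follow that up by asking whether the allele rescues a partly defective division mutant. Normal length makes tolerance the better working hypothesis, although it does not exclude mild activation. In either case, reserve the word "hyperactive" until you have evidence beyond resistance.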